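A fly biologist would naturally assume that an actin reporter giving normal pictures also gives normal migration speeds. Yet GMA-GFP changes the speed of pupal fat cells, for unknown reasons, while their actin looks healthy. Tracking nuclei in animals with and without the reporter exposes the bias.

Cardiac researchers similarly expect electrical pacing to make a comparison fair, since all cells then beat at one rate. But pacing can conceal a genetic difference in beat duration, probably by triggering each beat before the starting voltages diverge. In both cases, the measuring aid takes part in the behaviour being measured.

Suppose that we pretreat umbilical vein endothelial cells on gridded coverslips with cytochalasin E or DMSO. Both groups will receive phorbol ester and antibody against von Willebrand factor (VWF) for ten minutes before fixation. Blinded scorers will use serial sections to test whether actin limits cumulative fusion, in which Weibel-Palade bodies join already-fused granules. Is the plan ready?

It is not, because every group secretes with a label attached to its cargo. Like the reporter, the antibody can act without obvious damage, and like pacing, it need not affect both groups equally. Here, however, it creates a difference, which would be wrongly credited to actin's choice of fusion partners.

Cytochalasin alone leaves fused granules open for minutes, yet only the usual tenth or so of events are cumulative. Antibody alone adds little. Together they bring the figure to roughly half, probably because trapped VWF stalls clathrin-mediated membrane retrieval. Checking the label in control cells would therefore miss the problem.

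1. Stimulate drug and DMSO groups both with and without antibody.
2. Fix, leave unpermeabilised, and label external VWF with antibody and 10 nm gold.
3. Score the fraction of fused granules touching another granule.
4. Take the drug's own effect from the antibody-free pair.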